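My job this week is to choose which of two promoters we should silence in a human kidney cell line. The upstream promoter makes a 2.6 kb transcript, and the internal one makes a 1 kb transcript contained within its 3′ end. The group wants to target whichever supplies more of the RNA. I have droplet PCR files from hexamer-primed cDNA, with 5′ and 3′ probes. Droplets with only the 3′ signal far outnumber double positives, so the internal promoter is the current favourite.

My choice depends on whether those 3′-only droplets represent short RNAs. Hexamers copy a long RNA in pieces, so I could see this pattern even if the internal promoter were silent. I cannot order guides yet.

I need each transcript copied in one piece. I will take about 500 ng of gently extracted, DNase-treated RNA with an integrity number above 9 and reverse transcribe it in bulk, using SuperScript IV and just one gene-specific primer immediately downstream of the 3′ amplicon. Our span fits within the nearly 3 kb that this can preserve.

After diluting to below 20% positive droplets, I will estimate long copies per droplet as −ln(1 − f), with f the double-positive fraction. Further dilution should leave their share unchanged. Subtracting them from total 3′ copies gives the apparent short form.

Switching to a one-step kit would guarantee nothing, since both workflows can mimic fragmentation and labs get inexplicably different results. I will therefore check a synthetic long RNA against electrophoresis, then confirm that knocking down the long transcript spares the short counts. After that I can pick a promoter.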